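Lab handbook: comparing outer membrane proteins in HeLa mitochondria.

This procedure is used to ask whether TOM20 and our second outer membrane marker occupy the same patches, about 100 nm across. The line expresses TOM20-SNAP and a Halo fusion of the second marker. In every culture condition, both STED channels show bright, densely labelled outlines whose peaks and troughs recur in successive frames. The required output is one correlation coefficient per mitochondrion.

The usual approach is dual STED, which fails when a scarce partner becomes chance dots that pull correlation towards zero. That would call for confocal GFP beside a Halo-tagged STED marker. Here both proteins are densely labelled and reproducible, so proceed as usual.

1. Record both channels by STED, because confocal imaging would blur 100 nm patches.
2. Check registration, because offsets distort correlation.
3. Trace each outline and calculate Pearson's r along it, so that only membrane contributes.
4. Compare with circularly shifted profiles to judge chance agreement.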